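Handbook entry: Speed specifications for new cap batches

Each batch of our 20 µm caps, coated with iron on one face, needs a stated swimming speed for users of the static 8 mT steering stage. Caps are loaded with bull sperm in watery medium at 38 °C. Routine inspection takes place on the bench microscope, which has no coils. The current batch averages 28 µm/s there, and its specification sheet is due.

Entering 28 µm/s could understate guided speed by about 40%. The field increases distance per beat, probably because restraining head yaw reshapes the flagellar wave.

1. Pencil in 1.6 times the bench speed, here about 45 µm/s. This factor has limited support, so confirm it for each design.
2. Film at zero field and 8 mT for three seconds at about 500 frames per second, which resolves individual beats.
3. Smooth positions over 0.1 seconds to remove wobble, and calculate path speed, v.
4. Subtract a moving average from the cap angle and take the spectral peak as beat frequency, f. Compare f and v/f to distinguish faster beating from more effective beating. Expect the field to raise v/f.
5. Toggle the field on one swimmer to confirm reversibility, and watch empty caps to exclude magnetic pulling.
6. Enter the measured field-on speed. Also list progress along the steering direction, because helical paths lengthen journeys.

Remeasure whenever the species, viscosity, cap or field strength changes, or if narrow channels are used.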